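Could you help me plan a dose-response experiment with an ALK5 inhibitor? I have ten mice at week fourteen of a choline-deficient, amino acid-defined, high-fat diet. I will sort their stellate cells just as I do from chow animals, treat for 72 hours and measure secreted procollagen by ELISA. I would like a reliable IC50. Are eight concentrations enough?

Eight should suffice, but first protect the cultures. These livers probably carry gut bacteria, which can contaminate every well despite aseptic technique. From digestion onward, supplement all buffers with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Retain antibiotics during culture and match your controls, since effects on the cells are uncertain.

Then decide which cells your IC50 describes. Despite fibrosis, expect fragile, droplet-rich cells that appear stellate and autofluoresce green. Gate them separately against chow, and check desmin, CD45 and F4/80 before dosing.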